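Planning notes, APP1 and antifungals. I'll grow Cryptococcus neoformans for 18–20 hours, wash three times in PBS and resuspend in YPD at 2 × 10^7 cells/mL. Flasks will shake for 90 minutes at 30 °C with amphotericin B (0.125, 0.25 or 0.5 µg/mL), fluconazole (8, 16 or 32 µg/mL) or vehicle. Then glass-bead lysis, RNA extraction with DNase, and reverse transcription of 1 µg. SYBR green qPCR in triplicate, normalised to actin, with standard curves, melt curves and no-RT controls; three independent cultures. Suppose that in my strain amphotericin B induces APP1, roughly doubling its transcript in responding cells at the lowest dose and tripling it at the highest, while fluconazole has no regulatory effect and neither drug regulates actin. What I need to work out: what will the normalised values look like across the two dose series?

Your readout averages over all the RNA recovered, so the first thing I'd check is whether there is enough amphotericin to reach most cells. At 0.125 µg/mL, about 135 nM, you have roughly four million molecules per cell, rising to sixteen million at the top dose. Against a rough hundred million ergosterol molecules per cell, binding could deplete free drug and make the exposure milder than in a dilute susceptibility assay. But that is still ample drug to perturb membranes, and shaking should distribute it widely.

The competing concern is that some cells die before responding and contribute uninduced RNA. If responders supply 80% of the actin transcript, true inductions of twofold and threefold would read as 1.8 and 2.6. To pull the top dose down to the level of a full low-dose response, nonresponders would have to supply half of it. That seems unlikely with these modest doses, this dense suspension and only 90 minutes, particularly as badly damaged cells tend to lose RNA. Cells that contribute no RNA lower the yield without changing the ratio.

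Timing also looks adequate. Fungal transcripts typically turn over in minutes to tens of minutes, so 90 minutes allows induction to show, and YPD will not run out over that interval. Returning overnight cells to fresh medium will change expression, but your vehicle flask shares that shift. Fluconazole will have had little time to alter growth, leaving little room for an indirect difference.

With vehicle set to 1, I'd expect amphotericin to give about 2 at 0.125 µg/mL, roughly 2.5 at 0.25 and about 3 at 0.5, perhaps slightly less if some cells don't respond. Fluconazole should stay near 1 at all three doses. The amphotericin rise corresponds to about 1 to 1.6 cycles after normalisation, which should be clear against vehicle, although neighbouring doses may overlap.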